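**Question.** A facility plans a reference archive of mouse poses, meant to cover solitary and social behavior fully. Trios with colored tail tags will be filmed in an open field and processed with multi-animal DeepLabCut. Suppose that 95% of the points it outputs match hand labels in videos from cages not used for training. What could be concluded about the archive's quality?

**Model answer.** Overfitting would not explain the score, because the test cages are independent.

However, the method is being graded only on the answers it chooses to give. Any system that abstains on hard cases can look excellent by that measure. This tracker omits points when animals press together, probably because it cannot assemble them into individuals.

The figure therefore shows that the reported points are usually right. The archive could still lack many of its social poses, and additional training frames would do little to restore them.

The facility should divide correct points by all hand-labeled points, separately for crowded and uncrowded scenes. It should also train a single-animal project (`multianimal=False`) on the same annotations, with one part per mouse and landmark, such as `red_nose` and `blue_nose`. For tagged groups that remain visible, this arrangement can capture more correct keypoints in close contact, although it may also misplace more. After counting those errors, the facility should build the archive with whichever project recovers more of the true points.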